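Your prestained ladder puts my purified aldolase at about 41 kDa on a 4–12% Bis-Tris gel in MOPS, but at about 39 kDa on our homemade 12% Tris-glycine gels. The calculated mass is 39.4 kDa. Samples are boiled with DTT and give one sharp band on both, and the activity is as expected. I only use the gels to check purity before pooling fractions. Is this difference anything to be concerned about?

No, that difference is normal, and you can carry on pooling as you have been. SDS-PAGE estimates mass to within roughly 5 to 10%, and 41 kDa is only about 4% above your calculated value. One sharp band on both gels, together with the expected activity, is what a good prep should look like.

The shift most likely comes from the ladder. The attached dyes affect how prestained markers migrate, and that effect changes with gel pH and running buffer, so the same marker has different apparent masses in Bis-Tris with MOPS and in Tris-glycine.

For routine checks, a few habits help:

- Use the ladder's migration chart for the buffer system you are running, since the default values are often for Tris-glycine.
- Keep aliquots of a good aldolase batch and run one beside your fractions, as it is a better position reference than the ladder.
- Load about 5 to 10 µg when judging purity with Coomassie, so that minor contaminants are visible.

Either gel is fine for this, so use whichever is cheaper or more convenient.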